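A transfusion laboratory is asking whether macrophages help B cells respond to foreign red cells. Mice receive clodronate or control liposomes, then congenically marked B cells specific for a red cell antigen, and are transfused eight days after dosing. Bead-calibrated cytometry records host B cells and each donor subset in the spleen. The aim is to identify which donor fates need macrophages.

A spleen holding B total B cells, of which a fraction f belongs to one donor subset, yields the count N = B × f. Dividing treated by control gives:

N ratio = B ratio × f ratio.

Clodronate can leave B deeply reduced despite the wait, dragging every N down without any priming defect. To isolate f, calculate N ÷ B for each spleen, compare that between groups, and report B separately.

This assumes that donors shrink with the pool. Evidence is sparse and mixed, so verify that B fell and that untransfused recipients have similar donor frequencies under both treatments.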